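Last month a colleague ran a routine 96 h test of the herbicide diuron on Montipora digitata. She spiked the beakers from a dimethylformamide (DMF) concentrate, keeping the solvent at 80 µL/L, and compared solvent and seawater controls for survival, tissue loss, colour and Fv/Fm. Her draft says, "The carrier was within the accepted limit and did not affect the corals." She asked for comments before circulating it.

That sentence claims more than she measured. At her dose, DMF can make this species eject its mesenterial filaments, a stress response, whereas her endpoints can stay flat at some fifteen times the 100 µL/L limit. She should describe solvent stress as unassessed.

I recommend repeating without DMF: stir excess diuron in seawater for at least 48 h, let it settle for an hour, and dilute the central 80%. Failing that, she should minimize DMF and compare filament ejection between both controls under a stereomicroscope. Evidence is limited to one clone, so hers needs checking.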